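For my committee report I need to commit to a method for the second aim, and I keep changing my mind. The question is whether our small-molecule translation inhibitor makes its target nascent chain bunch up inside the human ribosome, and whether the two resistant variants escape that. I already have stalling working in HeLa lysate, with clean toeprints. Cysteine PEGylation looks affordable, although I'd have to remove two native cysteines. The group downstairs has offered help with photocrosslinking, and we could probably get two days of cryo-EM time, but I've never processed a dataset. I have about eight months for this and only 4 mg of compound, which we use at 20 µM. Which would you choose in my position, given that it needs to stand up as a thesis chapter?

I'd commit to cysteine PEGylation. It builds on your working lysate system, lets you compare all three sequences with and without drug, and should give a chapter in eight months even if the answer is no. Compound isn't limiting: assuming a molecular weight near 500, 4 mg makes about 400 mL at 20 µM, enough to keep it in your cushions and labelling buffers too.

Spend the first six weeks replacing the native cysteines with serine or alanine and confirming that the toeprint and dose response survive. Then place single cysteines at six positions about 20 to 45 residues from the P site, with buried and exposed controls, checking that each still stalls. Hold everything on mRNA truncated at the stall site, because otherwise the resistant and untreated chains will keep elongating and you'll be comparing different lengths. Check that the drug still acts on these complexes, for example by slowing puromycin release.

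Start with 1 mM 5 kDa PEG-maleimide on ice after removing reducing agent, and collect time courses from three independent translations. Labelling outside the tunnel can plateau at different levels, sometimes lower for an extended chain, so less labelling alone doesn't show compaction. For each sequence, with and without drug, find the position where labelling falls to half its own plateau, extending the scan if either end hasn't levelled off. Compaction predicts that this boundary moves to longer distances with drug, while escape predicts no movement in the variants. Known extended and helical segments will calibrate the shift in human ribosomes. Aim to finish collecting data by month six, and word the aim as testing for compaction through accessibility, since the readout is indirect.

Cryo-EM would give the most direct answer, and I'd put it first if an experienced collaborator committed to the processing and you already had purified complexes. As things stand, make it an optional structure of the drug-stalled wild type, with a decision at month four. Two days is unlikely to cover your comparisons, and a flexible chain may not resolve.

Photocrosslinking reports what the chain touches, so it's better for detecting a changed path. Name it in the report as your fallback if the cysteines prove essential, and talk to the group downstairs now.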